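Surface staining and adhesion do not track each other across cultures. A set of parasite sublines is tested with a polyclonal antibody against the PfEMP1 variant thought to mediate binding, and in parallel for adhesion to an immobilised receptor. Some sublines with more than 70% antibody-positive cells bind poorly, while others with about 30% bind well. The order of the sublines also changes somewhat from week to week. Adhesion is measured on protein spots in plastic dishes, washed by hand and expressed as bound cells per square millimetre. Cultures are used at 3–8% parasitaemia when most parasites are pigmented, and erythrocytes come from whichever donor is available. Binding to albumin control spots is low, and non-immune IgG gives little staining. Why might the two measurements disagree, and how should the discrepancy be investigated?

Assay variation is the likeliest cause, given the shifting rankings. Bound counts depend on parasitaemia, stage, donor and washing, while percentage staining ignores antigen density.

1. Standardise first. Test tightly synchronised sublines together at 3% parasitaemia and 1% haematocrit, using one donor, triplicate spots, gravity washing and a reference line. Stain the same samples, record median fluorescence and repeat three times.
2. If bright sublines still bind poorly, check for knob loss by gelatin flotation and kahrp PCR. Enrich for knobs or thaw earlier stocks.
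3. If mostly negative sublines bind well, suspect another PfEMP1. Pan on the receptor, then restain and profile ring-stage var transcripts. Enrichment of your variant supports its role, whereas depletion implicates another. If two variants rise together, test both for receptor binding, since one may, rarely, be a passenger on the same cells.

Keep passages low, since var switching also causes drift.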